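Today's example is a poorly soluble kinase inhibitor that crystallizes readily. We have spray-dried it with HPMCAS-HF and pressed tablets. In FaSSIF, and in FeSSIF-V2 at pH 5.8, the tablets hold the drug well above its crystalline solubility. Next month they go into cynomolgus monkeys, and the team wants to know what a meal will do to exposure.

You might expect no harm, but a fed monkey's intestine reportedly spans about pH 5–6. At the bottom of that range, this polymer barely dissolves, and trapped drug can crystallize. So run the tablets for five hours at pH 5.0, 5.5, 5.8 and 6.0, beside a crystalline control. Divide each concentration by crystalline solubility in that medium. If the ratio stays near or below one at 5.0–5.5 while the control ignores pH, warn of lower, much later exposure. Crystals in the residue strengthen the warning. Evidence is thin, so confirm with a fed/fasted crossover.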